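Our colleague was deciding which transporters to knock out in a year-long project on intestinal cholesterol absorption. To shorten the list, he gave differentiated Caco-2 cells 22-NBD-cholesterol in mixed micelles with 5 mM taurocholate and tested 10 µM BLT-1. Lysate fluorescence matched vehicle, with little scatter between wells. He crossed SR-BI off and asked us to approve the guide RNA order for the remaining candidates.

SR-BI should stay on the order. His assay is expected to read about 100% of vehicle even where the same treatment would cut 21-methylpyrenyl-cholesterol uptake by over 60%. Tight replicates cannot compensate for a tracer that misses the receptor.

He should first compare both probes at 5 µM for three hours in lipid mixtures containing 2 or 5 mM taurocholate, looking for the steep increase that marks carrier dependence. He should then repeat the inhibitor test with both. Loss of pyrene signal alone supports an SR-BI contribution. Loss of both calls for retesting without SR-BI, and loss of neither calls for checking the compound and receptor expression. Only then should he calculate replicates, using the responsive probe's effect and variance.

Keeping NBD as a passive reference would require carrier, ezimetibe and SR-BI or NPC1L1 knockdown controls. High-dose ezetimibe in Caco-2 cells and SR-BI deletion in mouse macrophages can each diminish its uptake. Evidence on these probes is sparse and inconsistent across labs, so he should verify their behaviour in his own cultures.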